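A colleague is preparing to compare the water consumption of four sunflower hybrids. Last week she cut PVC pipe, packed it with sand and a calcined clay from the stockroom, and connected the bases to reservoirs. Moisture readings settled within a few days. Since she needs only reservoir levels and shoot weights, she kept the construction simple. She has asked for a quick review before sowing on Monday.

Sowing on Monday could yield water use figures that reflect the growing conditions more than the hybrids. In wick-watered sand and clay, soybean can be stunted and shallow-rooted unless the PVC is lined with polyethylene. That makes liners relevant even to shoot measurements. Whether sunflower reacts similarly is unknown, as is the cause, so she should use them unless replicated lined and unlined pipes show comparable shoot mass and rooting depth.

Her clay is also unproven. Good wicking does not rule out necrotic spotting or early death. I recommend rebuilding in this order.

1. Raise sunflowers to maturity in lined pipes of 60% granitic sand and 40% stockroom clay by volume. Change products if they sicken.
2. Prepare capped base pipes, 10 cm across and 40–60 cm tall, with mix above 5 cm of inlet gravel. Give each a sight tube and a float valve supplied by a reservoir.
3. Top each base with 36-µm nylon mesh and a 50-cm rooting pipe.
4. Sleeve every rooting pipe, including borders, whose shade matters. Leave the bottom open and tap the mix down onto the mesh.
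5. Set the water 2 cm beneath the mesh, soak from the top, and allow about four days for readings to settle.
6. Sow, keep capped until emergence, and add 1 cm of gravel.
7. Compute consumption as reservoir area times the drop in level, discarding about four days after any water table adjustment.
8. Verify that moisture profiles hold steady and that water loss nearly stops after the shoots are removed.

She should finish by checking root depth in a few well-watered plants. Stunting calls for a look at the sleeves and clay, then at the surface, which may hold only about 20% water by volume. A shorter column may help there.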